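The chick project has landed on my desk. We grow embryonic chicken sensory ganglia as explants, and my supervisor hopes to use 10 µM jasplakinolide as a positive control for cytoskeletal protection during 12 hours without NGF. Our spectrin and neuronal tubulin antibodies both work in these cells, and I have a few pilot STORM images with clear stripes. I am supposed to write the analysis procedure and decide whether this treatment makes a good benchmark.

Stripes tell me that the spectrin I can see is ordered, but I also need to know how much axon still has any. In mouse sensory axons, this dose maintains order in most places and depletes spectrin in some, whereas early NGF loss disrupts order without shrinking coverage. That evidence comes from one culture system and the mechanism is unknown, so I must test whether chick behaves similarly.

First, I will cross drug and vehicle with NGF presence and absence, keeping the timing identical. The fed, drug-treated explants will reveal any loss caused by the compound. I will also verify that 12 hours precedes fragmentation here, since later breakdown makes its own gaps.

Second, tubulin alone will decide which axons enter the dataset. Searching for stripes would hide exactly the damage I need to detect.

Third, I will use thin, solitary distal axons. The mouse limits are a width below 700 nm and a position from about 3 mm out to 40 µm short of the tip. Sparse evidence points to poor proximal periodicity even without injury, so I will map healthy chick axons before fixing my boundaries.

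Fourth, I will binarize and register the widefield channels, skeletonize tubulin into continuous centerlines, and mask out spectrin beyond the axons. Dividing spectrin-positive centerline length by total centerline length gives occupancy. One background-based cutoff will serve all groups, and their ranking should survive modest changes to it. A gap counts only where tubulin is unbroken and sharp.

Fifth, I will autocorrelate neighboring 1,900 nm STORM segments binned at 10 nm and average them by axon. Amplitude equals the maximum near 190 nm minus the minimum near 95 nm. I will document results with empty segments both retained and excluded.

Finally, I will plot amplitude against occupancy. A fall in amplitude alone means disassembly in place, and a fall in occupancy alone means preservation with patchy loss. If the drug produces the latter, I will titrate against both measures before adopting it as our benchmark.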